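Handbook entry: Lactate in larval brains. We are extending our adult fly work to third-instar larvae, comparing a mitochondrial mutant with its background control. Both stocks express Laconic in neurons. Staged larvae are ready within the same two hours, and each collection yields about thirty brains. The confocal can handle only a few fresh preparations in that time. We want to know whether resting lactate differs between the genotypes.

A hasty live series would confuse genotype with larval age or time spent in saline. Laconic differences remain readable in briefly fixed adult brains, so collect together and image later. That evidence is limited to adult mushroom bodies, which makes step 1 essential for larvae.

1. Bathe fresh brains in 40 mM lactate or PBS alone, then process them as below. Lactate must lower YFP/CFP, or a null genotype result is uninterpretable.
2. Dissect in PBS with short, equal delays, because metabolism continues after dissection.
3. Fix in ice-cold 4% paraformaldehyde for one duration between 30 and 45 minutes, so that all sensors are treated alike.
4. Rinse, mount in one medium and image the sensor's own fluorescence promptly, since slide lifetime is unknown.
5. Excite near 458 nm, collect both emissions and unmix the background.
6. Calculate YFP/CFP per region, using one value per brain, because pooling regions dilutes local effects.

Binding reduces FRET, so a higher ratio means less lactate. Report the direction of the difference without converting it to a concentration.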